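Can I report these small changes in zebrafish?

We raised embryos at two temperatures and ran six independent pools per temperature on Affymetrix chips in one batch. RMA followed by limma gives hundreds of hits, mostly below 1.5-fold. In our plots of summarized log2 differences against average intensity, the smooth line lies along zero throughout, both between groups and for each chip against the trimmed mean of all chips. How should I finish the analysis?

**Accepted answer:** Keep your RMA matrix and use the ordinary differential expression analysis. The deciding detail is that your summarized values already center on zero at every intensity, both by group and by chip.

Lists like yours become questionable when those lines slope, bow or snake. RMA sometimes leaves such patterns, notably when many more genes move in one direction than the other. Quiet genes then ride the curve into significance, while differences in curvature among replicates obscure real effects. That calls for lowess correction based on a common set of genes with stable ranks. Your plots show nothing for it to remove.

Here is how to finish.

1. Confirm the sample labels and review routine chip quality measures, if you have not already done so. Exclude control probe sets from the results to be tested.
2. Fit the two-temperature model to the log2 values in limma. Each independent pool counts as one replicate, however many embryos it contains.
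3. Calculate moderated t statistics for the temperature contrast. Sharing variance information helps prevent genes with accidentally tiny variances from dominating.
4. Apply the Benjamini–Hochberg adjustment across all tested probe sets, keeping the FDR threshold you originally chose.
5. Annotate the hits and report their log2 fold changes, confidence intervals and adjusted p-values. Explain how you handled genes represented by several probe sets.
6. Include your existing plots in the supplement so readers can judge the normalization.
7. Confirm any genes central to your conclusions in fresh embryo pools, with enough replication to detect effects this small.

You need not impose a fold-change cutoff simply because the effects are modest. Consistent replicates can reveal small differences, and their biological importance is a separate question. As usual for these arrays, describe the changes as relative expression, since a uniform shift in every transcript would not survive normalization.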